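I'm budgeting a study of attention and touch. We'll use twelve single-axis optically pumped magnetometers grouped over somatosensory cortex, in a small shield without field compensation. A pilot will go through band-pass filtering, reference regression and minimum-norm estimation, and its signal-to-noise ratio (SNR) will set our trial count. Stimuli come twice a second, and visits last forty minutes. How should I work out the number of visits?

Best answer: Your calculation treats the noise left by minimal processing as unavoidable. Where much of that noise has a simple pattern, it can be subtracted. People hesitate when the signal shares some of the pattern, but the repetitions you need depend on the proportion between the two, however small both become.

For you, the pattern is a nearly uniform magnetic field that escapes regression. Required trials scale roughly with the inverse square of SNR, so accepting half the attainable SNR means about four times the recording. You could book needless visits, or decide the study is infeasible.

Settle the pipeline before the calendar. First-order homogeneous field correction roughly halves median nerve amplitudes on arrays like yours, yet can give better SNR and more believable locations. Its benefit for your stimuli needs testing, so include it provisionally. Reject bad channels, regress the references, apply the correction to recordings and lead field alike, and invert with rank equal to the channel count minus three.

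Process the same pilot trials without it too. For each version, divide the absolute baseline-subtracted peak by the baseline standard deviation. Choose correction if this improves across participants and the maximum is anatomically sensible. Then estimate SNR on trials held back from that choice, and calculate visits from that figure and the smallest attention effect you care about.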